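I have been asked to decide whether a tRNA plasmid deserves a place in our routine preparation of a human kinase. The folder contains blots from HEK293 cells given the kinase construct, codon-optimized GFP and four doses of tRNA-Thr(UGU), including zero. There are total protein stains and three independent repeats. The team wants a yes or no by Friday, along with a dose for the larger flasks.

Most people would start by picking the dose with the highest kinase-to-GFP ratio. That could make me reject a useful plasmid. In HEK293 cells, this scarce tRNA can boost optimized GFP even though its threonine codons are nearly all assigned to another tRNA. If both proteins tripled, the ratio would suggest that we had gained nothing.

Our decision depends on kinase output, so I will use the total protein stain. With kinase signal K and stain signal L, the gain at dose d is [K(d)/L(d)] / [K(0)/L(0)]. I will give GFP its own curve by the same calculation and request a titration without kinase, since the kinase might itself affect GFP.

The stain cannot correct for delivery. I will therefore average the independent repeats and check plasmid uptake if I suspect a dose-related difference.

If kinase rises reproducibly, I will recommend the lowest dose that comes close to the maximum, provided total protein per culture holds up. We should confirm that yield in one large flask before changing the routine.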